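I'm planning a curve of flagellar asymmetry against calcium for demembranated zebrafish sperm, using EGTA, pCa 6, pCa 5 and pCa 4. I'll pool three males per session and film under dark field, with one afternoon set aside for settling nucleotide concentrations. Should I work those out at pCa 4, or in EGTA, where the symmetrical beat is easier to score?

Best answer. Either way, you'll be exporting a setting from the condition where you chose it to others that may have different tolerances. That tends to make the original condition look good and the distant ones look feeble. Photochemists see this when a DMSO-rich solvent, selected for iridium catalysts, shortens the life of a deazaflavin catalyst that works very well in water.

Your equivalent of the solvent is ATP. Tune it in EGTA and you could lose the high-calcium end of your curve, then mistake the gap for a fixed calcium threshold for arrest.

So let pCa 4 decide. Zebrafish sperm beat faster as ATP rises, but fewer reactivate, and the loss is much worse in high calcium, where 150–200 µM can stop the lot. Why is unknown. Spend your afternoon on 50, 100, 150 and 200 µM ATP at pCa 4, with EGTA alongside, and fix ADP at 50 µM to even out frequencies. Pick by the number of steadily beating cells in calcium, put up with the slower beat, and keep that concentration across the whole curve.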